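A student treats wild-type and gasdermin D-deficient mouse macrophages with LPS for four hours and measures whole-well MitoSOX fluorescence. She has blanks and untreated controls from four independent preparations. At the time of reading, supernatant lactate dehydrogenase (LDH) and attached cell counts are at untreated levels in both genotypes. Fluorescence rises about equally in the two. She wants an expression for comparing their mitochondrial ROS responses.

Write the fluorescence of a well as F = B + N × s, where B is the blank, N is the number of retained cells and s is the signal per cell. Subtracting the blank and dividing treated by untreated wells gives

R = (N treated/N untreated) × (s treated/s untreated).

Thus R measures the change per cell whenever the first factor is one.

That condition fails when pyroptosis ruptures wild-type cells and spares knockouts. A retained fraction of one half would cancel a twofold advantage per cell. One would then add parallel wells with 5 mM glycine, which blocks rupture but preserves pore activity, and verify matching LDH release.

Here, LDH and cell counts remain at untreated levels. The first factor is approximately one for both genotypes, and glycine would have no rupture to prevent. The expression reduces to

R = (F treated − B)/(F untreated − B) ≈ s treated/s untreated.

She should calculate R for each genotype in each preparation and compare them as usual, reporting a confidence interval. Similar values with a narrow interval argue against a large gasdermin D contribution under this treatment at four hours.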